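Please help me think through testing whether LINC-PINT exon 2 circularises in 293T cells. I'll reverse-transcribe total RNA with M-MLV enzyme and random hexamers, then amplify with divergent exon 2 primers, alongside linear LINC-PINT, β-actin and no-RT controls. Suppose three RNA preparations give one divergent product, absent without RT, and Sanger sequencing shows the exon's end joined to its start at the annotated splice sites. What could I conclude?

The telling detail is that the junction falls exactly at the annotated splice sites. Reverse transcriptase can switch templates, and PCR can generate chimeras, so divergent primers can give a head-to-tail product from linear RNA. Those events, however, tend to occur at short repeated sequences and take no account of exon boundaries. To explain your result, they would have to join the precise donor to the precise acceptor, as the only product, in three separate preparations. That is very unlikely, whereas it is just what the spliceosome does. The negative no-RT control also excludes genomic DNA or carried-over amplicon as the source.

You could therefore conclude that 293T cells contain RNA with an exon 2 back-splice junction, which is good evidence that the exon circularises. The linear LINC-PINT and β-actin products confirm that the host gene is expressed and the cDNA is sound. Report the sequence trace across the junction, and if you want to demonstrate the closed form directly, show that it survives RNase R while the linear transcript is depleted.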